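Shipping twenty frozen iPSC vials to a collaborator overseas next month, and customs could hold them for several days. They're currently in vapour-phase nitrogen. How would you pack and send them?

Use a liquid nitrogen dry shipper with at least 14 days' validated hold time, since dry ice can run out in customs.

1. Send two shipments of ten, splitting each line between them and keeping backups at home.
2. Get import permits, the MTA, customs invoice and mycoplasma results ready first. Have your safety office confirm classification, usually exempt human specimen or UN3373, plus any GMO rules.
3. Charge the shipper for 24 hours, check its weight and pour off free liquid.
4. Load quickly into precooled, cryogenic-rated secondary packaging with absorbent and a temperature logger.
5. Ship on Monday with a specialist courier offering customs brokerage. Mark it upright, because tipping slashes hold time.

Send the second batch after a successful test thaw. If dry ice is unavoidable, use about 20 kg with guaranteed replenishment.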